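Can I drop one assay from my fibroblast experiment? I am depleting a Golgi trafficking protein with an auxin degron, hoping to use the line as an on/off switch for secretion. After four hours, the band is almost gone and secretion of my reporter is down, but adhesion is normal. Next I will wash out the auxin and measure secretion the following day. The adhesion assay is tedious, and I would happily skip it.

Keep it. Adhesion could be relying on molecules already at the surface, and your protein may remain scarce long after the wash. Cells could lose their grip just when secretion picks up.

Before anything else, leave auxin on and find when each readout drops, sampling over about 1 to 24 hours. Stagger dosing so that culture age matches. If adhesion only drops after hour four, your test came too early.

Then blot after washout for each pulse length, and pick the shortest pulse that suppresses secretion. Count every hour of low protein, before and after washing. If that exceeds the adhesion delay, a late defect is plausible.

Run both assays at washout and one and two days later with matched controls, noting whether each stays normal, recovers, stays impaired or newly declines. Check basal degradation in untreated tagged cells with and without TIR1.

I am extrapolating from one protein in nematodes, and a fast rebound on your blot would lessen the concern. With an incomplete rebound, poor adhesion would not prove permanent harm.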